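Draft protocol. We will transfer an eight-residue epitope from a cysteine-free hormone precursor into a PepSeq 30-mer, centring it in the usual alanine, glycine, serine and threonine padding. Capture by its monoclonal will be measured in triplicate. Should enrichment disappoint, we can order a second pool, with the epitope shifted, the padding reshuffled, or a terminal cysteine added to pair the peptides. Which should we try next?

Comments. Every fallback alters the surroundings of an intact binding site. Such surroundings can strongly affect how much of a probe is recovered, and an attractive binding model may not predict even the direction of the change.

Here the attractive model is that paired peptides will engage both antibody arms. Relying on it would probably weaken the signal further, and might persuade you that the epitope was incomplete.

In this assay a lone cysteine tends to decrease enrichment, even at a distant end. The evidence is limited to few antibodies, and the suggested cause, disulfide formation, is untested. Changes of offset and padding can shift Z severalfold, but either way, so they have to be screened.

1. Leave the added cysteine out of the candidates.
2. Order several offsets, each with several cysteine-free paddings, keeping the length at 30.
3. Run them in triplicate with the original design, the native peptide, plenty of nonbinders and buffer-only controls.
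4. Choose a design that scores reproducibly well, and describe the gain as enrichment unless an independent measurement shows higher affinity.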